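Two days after a sulfonamide is spotted onto a lawn of pooled E. coli mutants, the agar around the spot can be bare. Resistant mutants are there, but grow so slowly under the drug that the plates need about a week. The finished lawn is a poor guide to when they will appear. In general, the most conspicuous process in an experiment can end well before the interesting one becomes measurable.

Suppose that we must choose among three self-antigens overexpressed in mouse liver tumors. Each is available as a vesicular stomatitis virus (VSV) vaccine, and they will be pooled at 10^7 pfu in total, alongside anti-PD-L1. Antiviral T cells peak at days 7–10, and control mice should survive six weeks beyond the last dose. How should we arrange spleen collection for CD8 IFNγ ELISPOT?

The only timetable on offer belongs to a strong response that we aren't screening for. Adopting it would give anything slower the same score as something inert. The antiviral response is our lawn, and self-reactive T cells are the colonies yet to surface. An early collection could thus eliminate our only immunogenic candidate.

CD8 responses to a VSV-encoded self-antigen can increase between days 10 and 30 after the last dose, despite the expected contraction. At about 3 × 10^6 pfu, one vector's share of this pool, a response can be invisible at the first date and clear at the second. The reason is unproven, and the timing rests on one antigen, so day 30 is a starting point. Assign mice in advance to a deciding harvest then, using a day 10 cohort only for kinetics. At both dates, include blockade-only mice and irrelevant-antigen vector controls matched for dose and blockade. Retest late negatives individually at 10^7 pfu.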